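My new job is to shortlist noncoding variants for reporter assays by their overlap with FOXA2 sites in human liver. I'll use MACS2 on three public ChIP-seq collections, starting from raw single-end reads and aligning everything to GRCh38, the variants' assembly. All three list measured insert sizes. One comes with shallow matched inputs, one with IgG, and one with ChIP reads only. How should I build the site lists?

Mismatched coordinates are what people usually fear, but a single assembly removes that problem. What catches my eye is that the collections could each be measured against a different yardstick. When the definition of background varies, so does the amount of noise admitted, and the dataset with the lowest estimate looks richest.

MACS2 would take local rates from input in one collection, IgG in another, and the ChIP itself in the third. I'd instinctively trust the first most. Yet input can give several times more liver peaks than no control, probably because patchy coverage understates the ChIP's background. The evidence is narrow, but if it happens here, variants will land in empty peaks and I'll spend reporter assays on them.

So a matched input needs testing like any other analysis choice. I'll start all samples alike, with no control, `-q 0.05`, one genome size, and `--nomodel --extsize` set to each library's insert size. Then I'll add each available control, changing nothing else, and compare the blacklist-filtered lists. Repeating at `-q 0.01` and with genome sizes of 2.45 and 2.7 billion should show whether many calls are borderline.

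Peaks that a control adds get their own inspection, for summits above flanking coverage and more FOXA motifs than matched random regions. If they hold up, I'll keep them as a labelled supplement. If they're largely flat and motif-poor, I'll shortlist from the no-control calls alone, dropping sites with obvious control pileups.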